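Dear student,

A colloid scientist would naturally assume that a curve passing through the neutron scattering data gives the right area for an oil-water interface. With sugar surfactants, it can give too much, probably because their large headgroups form a layer that the equation ignores. More generally, a fit can conceal an omission by misadjusting something else.

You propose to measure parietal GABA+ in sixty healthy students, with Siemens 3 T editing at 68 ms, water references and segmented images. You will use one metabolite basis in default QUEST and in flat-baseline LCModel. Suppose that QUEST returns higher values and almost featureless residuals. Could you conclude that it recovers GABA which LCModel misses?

You would have a nearly perfect match from a model with pieces missing. Their signal must have gone somewhere, and a positive contribution usually enlarges the term that receives it. For the headgroup layer, read macromolecules and the unexplained feature at 3.2 ppm; for area, read GABA+. QUEST's GABA probably grows wide enough to take in both, so you could be mistaking contamination for better recovery.

What counts is where the component lies and how well it follows tissue composition, and a fit with obvious residual peaks can do better on both. Plot the mean components, and distrust GABA that reaches across 3.2 ppm. Then rank-correlate water-referenced values, uncorrected for tissue, with grey matter fraction. Sixty subjects leave each correlation uncertain by about 0.25 either way, so give the plots more weight. Ideally, refit with a stiff baseline and a 14 Hz, two-proton macromolecule Gaussian at 3.0 ppm, check the widths again, and report that component plus GABA.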